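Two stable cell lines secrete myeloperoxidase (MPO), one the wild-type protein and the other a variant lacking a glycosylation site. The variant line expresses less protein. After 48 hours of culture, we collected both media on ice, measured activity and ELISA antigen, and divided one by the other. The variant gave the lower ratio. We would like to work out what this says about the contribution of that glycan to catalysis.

Concluding that the glycan supports catalysis would blame the mutation for damage that may have happened after secretion.

Let T be total MPO, s its intrinsic specific activity, and f the fraction that escapes irreversible inactivation by hydrogen peroxide from cells and light-exposed medium. Activity is s × f × T. The ELISA counts damaged molecules too and returns T. Their quotient is therefore s × f, and:

Observed variant/wild-type ratio = (s_variant / s_wild-type) × (f_variant / f_wild-type).

The second factor need not cancel, because survival differs between lines and is probably poorest in low expressors. Chilling the harvest cannot restore it. Isolating s requires the following steps.

1. Drive f toward one during culture by using complete medium with catalase, in the dark. Try 0.5 µM, a tolerated but unoptimized dose, then titrate both lines to a common dose on their plateaus. Run cultures without catalase, and untransfected cells with it.
2. Maintain f by supplying fresh catalase medium every 24 hours. Keep the harvests separate or pool them alike. Collect into 50 nM catalase and 1 mM PMSF, clarify, and freeze at −80°C.
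3. If T is too small, dilute about 7 mL twofold in catalase-containing pH 7.3 buffer and bind to 50 µL of SP-Sepharose. Wash at 200 mM NaCl, elute at 1 M, and dialyze.
4. Remove catalase, which would compete for assay peroxide, along with interfering serum. Capture MPO on high-binding wells coated with 2 µg/mL polyclonal antibody, wash, and allow 30–45 minutes with TMB.
5. Obtain T from separate ELISA wells, since the reaction can destroy antigen. One purified MPO calibrates both activity (about 4–250 ng/mL) and antigen (0.5–30 ng/mL).

Now 100 × active MPO / total MPO estimates s as a percentage of the standard, which protected wild type should approach. If the variant catches up, f explained the deficit. A deficit persisting at saturating catalase points to s.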